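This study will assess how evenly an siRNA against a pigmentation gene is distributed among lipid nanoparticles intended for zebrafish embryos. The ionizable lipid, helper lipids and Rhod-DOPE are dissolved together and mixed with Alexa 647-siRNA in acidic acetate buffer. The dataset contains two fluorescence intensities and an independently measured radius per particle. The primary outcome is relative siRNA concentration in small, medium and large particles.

Rhodamine will provisionally represent volume, because the cationic lipid probably traps this anionic dye in the interior during assembly. Relative concentration will therefore be siRNA/rhodamine, which should be nearly constant under uniform loading. The area-based alternative, siRNA/rhodamine^1.5, would make large particles appear depleted.

Support for this expectation is limited to MC3 particles carrying mRNA. We will therefore regress log rhodamine on log radius among loaded particles and accept the ratio only if the slope is near 3. Otherwise, we will divide siRNA by radius cubed. A labelled PEG-lipid batch, expected near 2, will provide the area control.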